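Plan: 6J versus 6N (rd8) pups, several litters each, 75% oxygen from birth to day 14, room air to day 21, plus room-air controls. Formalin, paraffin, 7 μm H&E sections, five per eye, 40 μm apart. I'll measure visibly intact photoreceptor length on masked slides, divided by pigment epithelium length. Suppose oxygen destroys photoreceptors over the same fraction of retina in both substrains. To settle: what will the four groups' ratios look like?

Your ratio compares two nearly concentric arcs, each roughly 4 to 5 mm long in a central section at day 21. The photoreceptor layer lies only tens of micrometres inside the pigment epithelium, on a radius of over a millimetre, so geometry should keep a healthy ratio within a few percent of one. Processing shrinkage largely cancels, although you should trace artefactually detached retina along its own contour.

I would first consider whether rd8 lowers the 6N baseline. It causes focal folds and outer retinal disorganisation, mostly inferiorly, but substantial photoreceptor loss takes months. As a rough estimate, one or two lesions of 50 to 100 μm would remove 1 to 5% of a section's length. That could blur a very small oxygen effect, but not a loss of tens of percent. Your five sections span only about 0.2 mm of an eye roughly 3 mm across, so cut them in a consistent orientation near the optic nerve to sample comparable territory.

Deciding where intact photoreceptors end is also a judgement. If each of two to four boundaries is uncertain by roughly 50 μm, the ratio moves by at most about 0.02 to 0.05. Losing a quarter of the layer, for comparison, removes over a millimetre. A strict scorer might lower both oxygen groups slightly, but on masked slides would have to misplace boundaries by hundreds of micrometres in just one substrain to create a large difference. That is unlikely with a fixed criterion for intact tissue.

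I expect both room-air groups to lie near 1, with 6N possibly a few hundredths lower. Both oxygen groups should fall by about the same amount, to roughly one minus the fraction destroyed. If that fraction were 30%, for example, you would see about 1.0 in both control groups and about 0.7 in both exposed groups, showing an oxygen effect with no appreciable substrain difference.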